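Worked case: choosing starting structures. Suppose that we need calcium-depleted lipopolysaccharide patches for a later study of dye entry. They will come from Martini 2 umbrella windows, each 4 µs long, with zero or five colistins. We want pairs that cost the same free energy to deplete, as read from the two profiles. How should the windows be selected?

Matching samples on one number presumes that they are otherwise in comparable condition. A system pushed far from equilibrium may instead lock into a rigid state, and an additive may alter how much pushing that takes. The number itself gives no warning.

For these patches, the push is calcium removal and the additive is colistin. Martini 2 headgroup sugars, ions and water can freeze on depletion, and they freeze earlier with the peptide, which may even reverse the order of the profiles. We could pair a frozen patch with a fluid one, then wrongly credit colistin with excluding the dye.

Selection must therefore begin with mobility. For each window, average the lateral densities of calcium, core and headgroup water separately over the last microsecond. Compute the lipid A phosphates' root mean square fluctuations from those same frames. Flag windows where the maps break into sharp spots and the fluctuations fall below the unbiased, peptide-free value. Only then build the profiles, and as a precaution draw pairs from the range in which both loadings remain mobile. If that range contains no useful depletion, these runs cannot supply the pairs.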